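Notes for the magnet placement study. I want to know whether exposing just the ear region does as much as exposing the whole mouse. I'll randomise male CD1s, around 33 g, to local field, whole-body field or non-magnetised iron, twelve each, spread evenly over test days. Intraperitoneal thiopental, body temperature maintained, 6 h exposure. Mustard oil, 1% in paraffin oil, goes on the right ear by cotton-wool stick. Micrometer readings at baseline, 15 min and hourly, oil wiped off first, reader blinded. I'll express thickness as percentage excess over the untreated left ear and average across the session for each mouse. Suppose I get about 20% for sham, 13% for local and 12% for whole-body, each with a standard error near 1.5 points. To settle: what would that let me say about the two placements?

The micrometer responds to everything between its jaws, including tissue, oedema fluid, blood and surface oil. On an ear roughly 0.25 mm thick, a 20% excess is about 50 µm, and the treatment effects are about 18 to 20 µm. Residual oil or repeated pinching could contribute a little, but wiping, blinding and identical handling leave no reason for either to favour the magnets. Anaesthesia and restraint against a piece of metal are shared with the sham group. If the fields did nothing, all three groups should therefore sit near 20%.

The left ear deserves a check because it is the denominator and may be exposed differently in the two placements. To turn 20% into 12% without reducing swelling, the whole-body field would have to thicken that uninflamed ear by about 7%. That is unlikely, and the raw readings against baseline would reveal it.

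The more important limit is precision. Each difference between groups has a standard error of about 2.1 points, giving a 95% interval of roughly ±4.3. The reductions from sham, 7 points for local and 8 for whole-body, are both more than three standard errors from zero. The gap between placements is 1 point, with an interval from about 3 points in favour of local to 5 in favour of whole-body. A local treatment only half as effective would fall 4 points short, which remains inside that interval, although it fits the data less well than equal effects.

The result would support saying that both placements reduced average swelling, by about 35% and 40%, with no detectable difference between them. Exposing the ear region is sufficient for an effect, and the best estimate is that it gives most of the whole-body benefit. It would not establish that the two are equivalent. That claim needs a margin chosen beforehand, and a margin of 3 points would take roughly 50 mice per magnet group if the true effects are equal.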